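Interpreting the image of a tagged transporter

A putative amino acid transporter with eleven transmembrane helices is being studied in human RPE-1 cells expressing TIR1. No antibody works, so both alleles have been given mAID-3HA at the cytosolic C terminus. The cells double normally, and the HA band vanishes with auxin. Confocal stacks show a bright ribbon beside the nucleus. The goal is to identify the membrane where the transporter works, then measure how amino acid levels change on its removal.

Assign the location from a separate 3HA-only knock-in, and compare the degron line with it before depleting anything. The reason follows from how the image forms.

In a simple steady-state model, protein flows through successive compartments at rate J and spends an average time t(i) in compartment i. The amount there is J × t(i), so its share of the signal is t(i) divided by the sum of all residence times. Brightness thus reports waiting time. If the degron slows Golgi exit, the Golgi can dominate wherever the transporter works.

Growth requires only that enough protein arrives, and auxin can remove misplaced protein too, so neither check tests location. Every clone shares the delay. To reveal it, you must vary the tag, which gives this procedure.

1. Insert 3HA alone, holding the parental cells, guide, homology arms, linker and untranslated region constant.
2. Locate it with organelle markers throughout the cell cycle, since residence may be brief.
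3. Image both lines untreated, including Golgi and endoplasmic reticulum markers. After background subtraction, compute f(i) = signal in marker mask i / whole-cell signal. A shift exceeding the spread among clones implicates the degron. Expose longer to seek a weak delivered pool.
4. Because processing can depend on trafficking, compare full-length and shorter bands on a shared blot, allowing for tag mass.
5. Favor 3HA provisionally in a conflict. Verify it by another tag position or mass spectrometry of untagged cell fractions, particularly if it too marks early secretory compartments.
6. Deplete with the degron line if it behaves normally untreated, degrades well and is rescued by degron-free transporter. Confirm by independent knockdown. Failing that, relocate the degron or switch systems.
7. Measure amino acids in untreated degron cells and auxin-treated parental cells too, separating tag and auxin effects from depletion.

This model shows what is possible. How often it happens in human cells, and whether tag size is responsible, remain unsettled.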